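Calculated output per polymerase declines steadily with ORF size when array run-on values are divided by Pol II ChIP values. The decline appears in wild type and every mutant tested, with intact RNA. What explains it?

The likeliest explanation is a length-dependent bias in the run-on measurement. On yeast arrays, its signal can fall with ORF length more steeply than ChIP signal does, even after genomic DNA normalization. Its presence in every strain argues against a mutant effect, and the ratio alone doesn't show that polymerases on long genes are less productive.

- Labeling bias combined with probe placement is the first suspect. Run-on label is skewed toward 3' ends, possibly because polymerases move downstream during labeling, while ChIP includes neighboring chromatin and inactive polymerases. Edge effects vary with gene length, and long ORFs may have only partial probes. Recalculate both signals over matching intervals, though labeling bias persists even on identical probes.
- Normalization may be mismatched. Run-on divided by genomic DNA is already a density, so dividing by length again, or comparing it with summed ChIP signal, creates this decline. Express both as densities.
- A real fall in the fraction of active polymerases along genes could contribute, since backtracked polymerases crosslink but cannot run on.

Plot each measurement and their ratio against length on log scales. A ratio slope near minus one suggests normalization, a shallower decline fits labeling bias, and a step where probe design changes implicates the probes. To test for a real decline, run both assays with equal-sized 5', middle and 3' probes on a few long genes, such as FMP27, allowing for the 3' skew.

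For comparing strains, divide each gene's mutant ratio by its wild-type ratio, which cancels the shared bias. For comparing genes, convert both log2 datasets to z-scores and fit loess against length for each, separately for each probe design. Assuming ChIP's trend is real, subtract the curve difference (run-on minus ChIP) from the run-on z-scores, then restore the original scale. Removing only the step leaves the bias within each design. Apply the wild-type correction to every strain, since separate fits would erase real length-dependent elongation defects.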